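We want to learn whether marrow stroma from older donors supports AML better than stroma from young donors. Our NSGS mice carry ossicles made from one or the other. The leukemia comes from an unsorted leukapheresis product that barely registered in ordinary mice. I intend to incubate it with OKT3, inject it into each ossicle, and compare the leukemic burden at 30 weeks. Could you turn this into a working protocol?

The detail that stands out is that an unsorted, weakly engrafting product is going straight into a niche with only OKT3 to control its T cells. Pretreatment that works intravenously can fail after local injection, and graft-versus-host disease could end your comparison before the leukemia establishes. One untested explanation is that antibody-coated T cells are cleared less efficiently from tissue than from blood.

Give the cells by tail vein instead. They colonize ossicles about as well that way, even without irradiation.

1. Allow both kinds of ossicle the same 4–8 weeks to develop.
2. Add 1 µg OKT3 per million leukocytes, wait 15–30 minutes, and do not wash.
3. Deliver 0.4–1.0 million cells intravenously, using one dose throughout. Add a group without ossicles to show what the stroma contributes.
4. Follow weight and clinical signs, and stain blood roughly monthly for human CD45, CD3, CD33, CD34 and CD14.
5. Record engraftment when human CD45-positive cells bearing CD33, CD34 or CD14 reach 1%. Separately record T-cell expansion when those bearing CD3 reach 1%, and watch those animals more closely.
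6. Collect tissues at about 30 weeks, or sooner at humane endpoints. Measure every ossicle apart from the mouse marrow, since a weak graft may never appear in blood.
7. Confirm the patient's mutations in sorted blasts, and compare variant allele frequencies between the product and replicate mice.

If you need to place a known dose in each ossicle, first remove T cells physically or purify the blasts. A higher OKT3 dose of about 6 µg per million cells is an option for bone injection, but it needs piloting in ossicles.

This advice rests on few samples, and results differ among laboratories. Check CD3 and ossicle colonization in a small group given this very product, which may fail by either route.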